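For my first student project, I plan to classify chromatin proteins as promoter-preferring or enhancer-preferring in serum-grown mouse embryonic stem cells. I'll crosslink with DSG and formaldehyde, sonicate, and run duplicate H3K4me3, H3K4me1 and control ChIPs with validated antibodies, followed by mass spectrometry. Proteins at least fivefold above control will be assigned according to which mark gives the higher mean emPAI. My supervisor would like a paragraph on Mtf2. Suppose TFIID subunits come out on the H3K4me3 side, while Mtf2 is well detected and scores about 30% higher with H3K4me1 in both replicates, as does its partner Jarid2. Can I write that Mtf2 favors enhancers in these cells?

The claim requires both that the difference is real and that H3K4me1 recovery stands for enhancer binding. Validated antibodies and the fivefold threshold make simple background unlikely. A 30% difference in emPAI is modest, since the measure rests on peptide counts and depends on how much chromatin each antibody recovers. Agreement between duplicates and with Jarid2 is encouraging, although partners in PRC2 would share any systematic bias.

Even granting the difference, the two ChIPs differ in more than promoter versus enhancer content. H3K4me3 is strongest at active promoters, which will dominate that pull-down. H3K4me1 occurs at enhancers, but also flanks promoters and is found around weakly active or poised ones. Sonicated, doubly crosslinked chromatin carries proteins from neighboring nucleosomes, so a promoter-bound protein can readily appear in the H3K4me1 sample.

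This matters particularly for Mtf2, which helps recruit PRC2 to unmethylated CpG islands. In serum-grown embryonic stem cells, many of these are bivalent developmental promoters, with modest H3K4me3 inside broad Polycomb domains that also overlap H3K4me1. Mtf2 would be diluted in the H3K4me3 sample by active promoters that it largely avoids, while still being recovered with H3K4me1. A protein confined to bivalent promoter regions could therefore give exactly the stated result, and Jarid2 would follow it. Some binding at poised enhancers is possible, but mass spectrometry retains no genomic positions to distinguish the two.

TFIID does not settle the matter. Its behavior shows that the method recognizes proteins of active promoters, and leaves untested how it classifies proteins of repressed ones.

Writing that Mtf2 favors enhancers thus carries a high risk of mislabeling a Polycomb promoter protein. The paragraph should report that Mtf2 and Jarid2 scored modestly higher with H3K4me1-marked chromatin, and explain that this is compatible with binding around bivalent CpG island promoters and does not establish an enhancer preference.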